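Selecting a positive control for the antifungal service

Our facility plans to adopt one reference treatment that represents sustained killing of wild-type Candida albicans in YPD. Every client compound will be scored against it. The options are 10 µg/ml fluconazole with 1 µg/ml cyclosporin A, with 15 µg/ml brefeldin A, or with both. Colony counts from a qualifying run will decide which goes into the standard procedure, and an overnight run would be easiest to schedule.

1. Book three full days. The two pairs kill similarly at 24 h, but the cyclosporin pair allows regrowth by 72 h. An overnight qualification could therefore make a fading treatment the benchmark for every client.

2. Begin replicate cultures near 10⁵ CFU/ml, with untreated and single-drug controls, so that killing can be credited to the combination.

3. Count at 0, 24, 48 and 72 h, even when the broth is clear, because appearance does not reveal survivors. Wash the cells and use drug-free agar to limit carryover.

4. Plate 100 µl undiluted and a wide dilution series, so that both 10 CFU/ml and heavy regrowth are measurable.

5. Subtract the final log₁₀ count from the initial one and require three logs, the usual fungicidal standard. Use the detection limit for empty plates, which gives a minimum kill.

6. Rank on the 72 h counts. Expect both brefeldin treatments to stay suppressive, with the triple mixture killing faster. If both are undetectable, they tie on sustained killing, so adopt the simpler fluconazole and brefeldin A pair.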